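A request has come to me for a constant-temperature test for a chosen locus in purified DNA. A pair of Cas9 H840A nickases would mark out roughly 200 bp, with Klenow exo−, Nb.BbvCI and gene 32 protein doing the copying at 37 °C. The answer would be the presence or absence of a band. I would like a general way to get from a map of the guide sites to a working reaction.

On the map, I need to mark where each exposed flap ends and the duplex between the sites begins. Whatever part of a primer lies beyond that point is its 3′ overhang, and it determines whether I get exponential amplification. Weak or absent overhangs won't give it. If I looked only at the melting temperature (Tm) of the complete oligo, I could approve a useless pair.

My layout will be nicking-site tail, flap-binding segment and overhang, reading from the 5′ end. I'll grow each overhang until its separate predicted Tm tops 50 °C, which probably means 15–25 bases. The likely reason is that Klenow stops at the far Cas9, leaving a strand that only the other overhang can bind, but I needn't settle that to design them.

With both primers passing, I'll preincubate DNA and loaded Cas9 for 15 minutes. I'll use 50 nM of each primer and 2 µM gene 32 protein, or 8 µM if the sample is genomic, and run 90 minutes beside tubes without Cas9 and without template.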